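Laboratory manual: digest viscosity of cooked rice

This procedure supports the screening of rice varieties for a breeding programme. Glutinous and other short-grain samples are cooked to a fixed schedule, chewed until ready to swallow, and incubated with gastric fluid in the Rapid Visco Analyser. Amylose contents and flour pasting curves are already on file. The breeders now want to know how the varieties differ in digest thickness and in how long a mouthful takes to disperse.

1. Attach three plastic baffles, 1 × 1 × 50 mm, upright on the cup wall at equal spacing. Chewed rice clumps, and in a bare cup the clump can follow the paddle without mixing.
2. Retain the standard paddle, leaving about 1 mm of clearance. A cut-down blade would probably let the clump slip past.
3. Watch a pilot in warm acid, because this arrangement is unproven for rice. Baffles must stay attached, grains must not jam the paddle, and nothing should ride on it.
4. Reject the first three mouthfuls so chewing settles. Take bolus containing 3.1 g of dry matter, so solids match between varieties.
5. Bring it to 25% solids with water, then dilute 1:1 with gastric fluid, including pepsin and acid for pH 3.
6. Run for two hours at 37 °C and 120 rpm, recording each second to capture brief spikes.
7. Note when spiking ends. Spikes probably reflect pieces catching at the baffles, making them a qualitative sign of continuing breakup.
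8. Report final baseline viscosity as a relative value, since the cup no longer matches its calibration.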